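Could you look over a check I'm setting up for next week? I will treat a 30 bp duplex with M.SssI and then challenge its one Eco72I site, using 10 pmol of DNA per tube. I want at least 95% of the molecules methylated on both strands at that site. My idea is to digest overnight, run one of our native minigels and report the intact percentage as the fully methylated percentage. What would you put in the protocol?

An intact Eco72I band can contain DNA methylated on only one strand. When short duplexes receive 1.8 units per pmol for 16 hours, a denaturing gel shows complete cutting with no methyl group, partial cutting with one on either strand, and almost none with two. Your intact percentage could therefore flatter the M.SssI reaction. Here is the protocol I would use.

First, buy each strand of your 30-mer in plain form and with 5-methylcytosine at the central CpG of the site. Anneal them to make unmethylated, top-only, bottom-only and doubly methylated references.

Next, set up six tubes containing the four references, your treated DNA and your untreated starting material. Give each 10 pmol portion 18 units of Eco72I, and incubate for 16 hours at 37 °C.

Run the digests on 20% polyacrylamide with 8 M urea. Since you would prefer native minigels, load the references on one of those too. It remains open whether singly methylated sites are nicked or cut through, and a nicked duplex would pass for intact on your minigel. If only the urea gel shows their cleavage, use urea for all samples.

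Once you see that the unmethylated DNA is entirely cut, measure the fraction cut in the top-only and bottom-only lanes and call the smaller value h. Expect something near half, but calculate with your own measurement.

If the duplex contains an MspJI site, you can also digest a spare 10 pmol with 4.5 units of that enzyme. Cleavage confirms methylation without settling whether it is on both strands.

Finally, measure the treated DNA's cut fraction, C. This is approximately the unmethylated share plus h times the hemimethylated share, so the total unfinished share is between C and C/h. For example, an h of 0.4 would let you tolerate only 2% cutting. Pass the preparation if C/h is no more than 0.05, and otherwise give it another round of M.SssI.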